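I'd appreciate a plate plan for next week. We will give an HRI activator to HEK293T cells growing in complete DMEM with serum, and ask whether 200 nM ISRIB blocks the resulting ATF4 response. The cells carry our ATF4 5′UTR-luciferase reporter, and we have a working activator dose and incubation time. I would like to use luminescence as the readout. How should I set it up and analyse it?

Luminescence will answer this. The reporter is known to give a misleading picture of ISRIB's effect when cells are starved of cysteine and methionine. There, its small induction vanishes although endogenous ATF4 is only partly reduced, and you would need a blot before calling the block complete. Your cells are fully fed and stimulated through HRI. In HEK293T cells given an HRI activator, 200 nM ISRIB blocks both the reporter and the endogenous protein, so you can run the usual assay.

1. Seed the cells evenly in an opaque white plate the day before, aiming for subconfluent wells at harvest. Leave a few wells with medium alone for background.
2. Assign at least three wells each to vehicle, ISRIB alone, activator alone and activator plus ISRIB. The ISRIB-only wells show any effect on basal signal.
3. Prepare all treatments in your complete medium with equal final solvent concentrations. Add the activator at your working dose and ISRIB at 200 nM together.
4. Incubate for your usual time, add luciferase reagent according to its instructions, and read every well with the same settings.
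5. Subtract background and confirm that the activator alone raises the signal clearly above vehicle. If it doesn't, fix the induction before interpreting the inhibitor.
6. Calculate induction without the drug as activator minus vehicle, and induction with it as the combination minus ISRIB alone. Divide the second by the first to obtain the fraction remaining.
7. Repeat on separate days and plot each experiment's value.

If the activator induces well and the fraction remaining is about zero, report that ISRIB blocks the HRI-driven ATF4 response.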